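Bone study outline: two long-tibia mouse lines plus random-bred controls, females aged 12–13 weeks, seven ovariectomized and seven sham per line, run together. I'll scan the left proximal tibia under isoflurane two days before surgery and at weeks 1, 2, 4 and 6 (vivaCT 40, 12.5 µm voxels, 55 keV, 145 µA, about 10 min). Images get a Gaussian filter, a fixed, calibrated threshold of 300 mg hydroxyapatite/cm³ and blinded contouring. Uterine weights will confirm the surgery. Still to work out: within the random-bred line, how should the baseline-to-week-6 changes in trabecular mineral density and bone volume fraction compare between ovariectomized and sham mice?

Let's start with what the shams will do. At 12–13 weeks, female mice are around or past peak trabecular bone volume in the proximal tibia, so we shouldn't expect a flat reference. Ovariectomy adds increased resorption to that age-related decline, and six weeks is normally long enough to see it.

We also give that tibia five scans, at very roughly 0.5–1 Gy each. That could cost some trabecular bone, perhaps on the order of a tenth. Both groups get the same radiation and anaesthesia, although the effects needn't cancel exactly when turnover differs. To erase the contrast, radiation would have to harm shams much more, or leave both groups with almost no bone to lose. Neither seems likely in young random-bred mice with a reasonable starting trabecular network. Scanning the right tibia at the endpoint would size that contribution.

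Then we have the fixed threshold. As struts thin, blurring pushes more of their voxels below 300 mg/cm³, so the error is somewhat greater after ovariectomy. With struts roughly 40–60 µm thick, we have three to five voxels across each. That may exaggerate real loss a little, but won't reverse it. It matters more for density measured within segmented bone, where thinner struts can look less mineralized simply because they have more edge voxels.

So we expect both bone volume fraction and trabecular mineral density to fall more from baseline to week 6 in ovariectomized mice, with shams probably declining too. As a rough guide, bone volume fraction might fall by 30–60% of baseline, against 10–30% in shams. Density averaged over the whole trabecular compartment should follow the same pattern, while the mineral density of the remaining tissue should differ much less. We read the extra decline over sham as the ovariectomy effect.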